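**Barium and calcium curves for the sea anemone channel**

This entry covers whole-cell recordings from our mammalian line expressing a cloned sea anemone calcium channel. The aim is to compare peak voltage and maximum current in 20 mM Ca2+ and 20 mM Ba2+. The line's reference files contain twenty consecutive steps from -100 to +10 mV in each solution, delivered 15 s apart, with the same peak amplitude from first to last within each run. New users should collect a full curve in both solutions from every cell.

1. **Use plain voltage steps from -100 mV, spaced 15 s apart.** A few channels, notably Trichoplax CaV2, lose Ba2+ current on successive pulses despite long pauses and require 50 ms at -200 mV just before each test. Our reference runs are constant in Ba2+, so there is no decay to prevent and no reason to expose seals to that voltage.

2. **Begin in Ca2+ with a cell giving a modest current.** Around 100 pA leaves room for an increase in Ba2+ without much series resistance error.

3. **Ascend from -50 to +80 mV in 10 mV increments.** Try 200 ms steps, confirming that the current reaches its peak, because a truncated response reads low.

4. **Exchange the bath completely and repeat in Ba2+.** Leftover Ca2+ can reduce Ba2+ current, and matching the timing keeps the comparison fair.

5. **Recheck leak and access resistance.** A deteriorating recording can imitate a difference between ions.

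6. **Report each curve's own maximum and its voltage.** The ions may peak at different potentials, so one shared test voltage could distort the ratio.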